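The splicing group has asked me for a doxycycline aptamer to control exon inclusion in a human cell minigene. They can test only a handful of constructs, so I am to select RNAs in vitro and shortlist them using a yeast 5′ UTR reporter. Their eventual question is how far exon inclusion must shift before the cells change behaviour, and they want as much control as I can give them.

Most people would run Capture-SELEX and hand over its best yeast clones. I'll start there too, as it gives switches much more often than a column does. But capture is known to miss a rare doxycycline aptamer in one library, and that aptamer regulates strongly both in yeast and in human splicing. Its weak pairing with the capture oligonucleotide is the leading explanation. With a weaker switch, my colleagues might never reach the threshold they are looking for.

So I'll put equal amounts of two labelled RNAs on separate portions of our beads. One will be a proven docker, and the other a known aptamer with our docking sequence tied up in its own structure. If both stay on, I'll enlarge the capture effort.

If the folded one loads far worse, I'll gamble on a parallel column selection. After presorting for expression without drug, I'll assay about 100 clones apiece from rounds 6, 8 and 10, however flat the pooled response looks. The splicing group will get the strongest distinct sequences from whichever selections I run.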